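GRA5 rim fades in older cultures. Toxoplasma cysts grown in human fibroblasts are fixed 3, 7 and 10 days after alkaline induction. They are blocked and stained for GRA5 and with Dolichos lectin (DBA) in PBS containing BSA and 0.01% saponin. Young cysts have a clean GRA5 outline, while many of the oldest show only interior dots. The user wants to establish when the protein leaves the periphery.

Adding time points is tempting, but repeats a possible artifact. Detergent sensitivity changes as cysts mature, and continuous saponin, even at 0.01%, can strip GRA5 from older ones.

Instead, give fresh fixed coverslips 0.01% saponin once for 10 minutes, rinse, and omit detergent from every later buffer. If the rim now survives, suspect extraction rather than movement.

This pulse leaves walls at days 1 to 3 unstained by DBA, so prepare companions at every age with continuous saponin and with 0.2% Triton X-100, which day-1 walls require.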